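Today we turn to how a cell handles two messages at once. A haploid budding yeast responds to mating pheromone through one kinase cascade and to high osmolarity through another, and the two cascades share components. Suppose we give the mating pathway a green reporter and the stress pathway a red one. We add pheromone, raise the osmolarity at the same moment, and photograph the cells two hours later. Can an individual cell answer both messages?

Your answer can depend on which bottle you take off the shelf. Sorbitol sounds gentle, but combine it at 1 M with 10 µM alpha factor and you should expect about a third of your cells to be dead by then. With 0.75 M KCl, expect only several percent. Dead cells stop making reporter and may glow red anyway, so they seem to have chosen one pathway, although living cells can run both. So use KCl, stain the doubly treated culture with methylene blue, and score only survivors. Nobody has settled the mechanism, so check your own strain.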